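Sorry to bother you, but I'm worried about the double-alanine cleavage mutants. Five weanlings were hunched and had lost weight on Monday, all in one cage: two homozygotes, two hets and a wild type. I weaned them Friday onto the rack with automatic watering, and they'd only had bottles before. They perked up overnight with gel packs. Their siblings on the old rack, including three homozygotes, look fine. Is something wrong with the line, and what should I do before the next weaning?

Your line is very probably fine. This looks like dehydration from the switch to automatic watering: all three genotypes were affected, gel helped overnight, and the homozygotes on bottles are healthy. Most likely the pups hadn't learned to use the valve, though it could also be blocked or out of reach.

Today, press that valve to check its flow and make sure the cage is fully docked. If it is dry, ask staff to check the rack immediately. Give the five a bottle, weigh them daily until they are gaining steadily, and tell the vet what happened.

For the next weaning:

- Provide a bottle, gel and moistened chow for the first week.
- Trigger the valve so that a drop hangs from it, and check that the smallest pup can reach it.
- Wean early in the week, and let small pups stay with their mother a few more days if your protocol allows.
- Weigh daily for three days after weaning and again after removing the bottle. Call the vet the same day for hunching, continued loss or a drop of around 10%.

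I would only revisit the genotype if homozygotes fell behind their littermates in several cages with reliable water. You were right to give gel, and do note the episode in these animals' records in case they enter an experiment.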